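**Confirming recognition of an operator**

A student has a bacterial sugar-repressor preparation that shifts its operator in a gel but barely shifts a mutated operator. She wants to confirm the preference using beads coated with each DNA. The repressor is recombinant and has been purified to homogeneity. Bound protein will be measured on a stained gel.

When an unknown factor is sought in an extract, nonspecific binders can obscure it, and moving each supernatant to fresh beads of the opposite type helps to clear them. This preparation contains one known protein, so there is nothing to clear. The student should run an ordinary parallel pull-down. She incubates equal amounts of repressor with equally loaded wild-type and mutant beads, washes them identically, elutes and compares band intensities across replicates. Any repressor recovered from mutant beads is simply part of the comparison she set out to make.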